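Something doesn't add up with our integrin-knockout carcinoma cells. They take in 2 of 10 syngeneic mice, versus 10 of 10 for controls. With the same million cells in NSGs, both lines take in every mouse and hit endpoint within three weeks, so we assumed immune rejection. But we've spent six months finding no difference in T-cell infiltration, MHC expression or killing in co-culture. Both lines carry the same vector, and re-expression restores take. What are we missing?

Your NSG result may be saturated: a million cells in such a permissive host can hide a large defect in tumour initiation.

1. Poor establishment is my bet, since integrin loss can impair survival after injection. Titrate both lines in NSGs from 100,000 down to 100 cells, with five or six mice per dose, and compare initiating frequencies by limiting dilution analysis. A gap means the defect doesn't need lymphocytes.
2. NK cells or macrophages could be responsible, as NSGs have impaired innate immunity too. If the titrations match, deplete each in syngeneic mice.
3. T cells remain possible, because the tumours you analysed were the escapees. CD4/CD8 depletion before implantation tests this directly.

Keep Matrigel use identical across hosts, and ideally omit it, since it can mask the defect.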